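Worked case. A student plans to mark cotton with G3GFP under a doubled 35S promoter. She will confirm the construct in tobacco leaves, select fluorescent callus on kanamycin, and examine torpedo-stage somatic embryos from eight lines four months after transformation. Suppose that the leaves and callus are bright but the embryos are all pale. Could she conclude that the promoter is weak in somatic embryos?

Begin with what her early checks cover. Both test the construct in cells unlike those about which she wants to draw a conclusion. Brightness depends on the reporter as well as on whatever drives it, and either may behave differently once cells differentiate. With a single reporter, the two possibilities look identical.

The student would be assigning the whole decline to the promoter, perhaps encouraged by the low activity of 35S in early zygotic embryos. She might then spend months replacing a sound promoter while keeping the doubtful protein.

Her conclusion would not follow. Doubled 35S can give strong fluorescence in four-month cotton somatic embryos, as it does with sfGFP and Clover. G3GFP in the same vector resembles them in callus and then turns pale. The cause is unknown and the ranking is qualitative, but the variant is the first suspect. She should regenerate several independent Clover lines beside her own, image callus and stage-matched embryos at fixed settings, and subtract empty-vector background. A falling ratio of G3GFP to Clover across lines would implicate the variant. Only if both fade should she turn to the promoter or tissue.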